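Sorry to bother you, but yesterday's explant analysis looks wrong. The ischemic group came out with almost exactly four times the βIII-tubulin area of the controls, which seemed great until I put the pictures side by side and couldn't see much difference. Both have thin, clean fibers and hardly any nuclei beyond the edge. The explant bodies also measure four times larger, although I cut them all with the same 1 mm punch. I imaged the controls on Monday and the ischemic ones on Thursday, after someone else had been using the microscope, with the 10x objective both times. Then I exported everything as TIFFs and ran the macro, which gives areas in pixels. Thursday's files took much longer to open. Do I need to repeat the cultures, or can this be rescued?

This can almost certainly be rescued without new cultures. Thursday's images probably have pixels half as wide, which quadruples every area measured in pixels and explains the larger bodies and slower files. Most likely, someone changed the camera binning from 2×2 to 1×1, or doubled the scan resolution if it's a confocal.

1. Open an original file from each day in Fiji using Bio-Formats and compare pixel sizes and dimensions. Expect twice the width and height on Thursday. If the originals match, check the export settings.
2. If the metadata are missing, image a stage micrometer at both settings. Your 1 mm explants also provide a rough check.
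3. Downsample copies of Thursday's images 2×2 with averaging, set the correct scale on both sets, and rerun the macro in µm². Dividing by four is only approximate, because thresholds and size filters treat thin fibers differently at each resolution.
4. Compare exposure, gain and illumination too, and overlay the masks on a few images from each group. The explant bodies should now match, at roughly 0.8 mm².

If the other settings differ, reimage both groups in one session, which is also the best option for publication. Keep the samples cold and dark meanwhile.

Expect the fourfold effect to largely disappear, as your eyes suggested. In future, load a saved acquisition preset and mix groups within each session.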